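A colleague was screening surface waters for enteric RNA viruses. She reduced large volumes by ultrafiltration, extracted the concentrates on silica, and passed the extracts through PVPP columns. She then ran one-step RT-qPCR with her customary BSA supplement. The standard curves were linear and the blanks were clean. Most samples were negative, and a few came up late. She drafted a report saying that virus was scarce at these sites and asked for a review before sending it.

The report should wait, because standards in clean water cannot show whether the extracts allow amplification. Ultrafiltration concentrates humic substances, and enough can pass both columns to hide viral RNA. BSA alone may recover almost nothing. The main change she needs is to add T4 gene 32 protein (gp32), which binds single-stranded nucleic acids and probably assists reverse transcription. It can bring Ct forward by several cycles, meaning tenfold or more in apparent concentration.

She should repeat the work as follows.

1. Prepare a mix with final concentrations of 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. Each 25 µL reaction takes 0.0625 µL of 10 mg/mL gp32 and 0.5 µL of 20 mg/mL BSA, so these go into the bulk mix. Begin with 5 µL of template, and run standards in the same mix.

2. Avoid substituting betaine or GC-rich enhancers, which can make RNA reactions fail.

3. Spike target RNA into the most inhibitory extracts and clean water. On one plate, test no additive, BSA, gp32, and both, at least in triplicate. Calculate ΔCt as extract Ct minus water Ct, allowing for native target. Suppression is roughly (1 + E)^ΔCt, where E is fractional efficiency. Choose the mix with the fewest failures and least delay.

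4. Check every sample with each target's own assay. Even clear water can remain inhibitory with both proteins, and a surrogate may understate the delay.

5. Where the delay exceeds about two cycles, dilute or purify further and retest. Additives come first because tenfold dilution costs about 3.3 cycles. Report negatives that remain inhibited as inconclusive.

Support for this recipe is limited, other labs have had mixed results, and the concentrations are not optimized. Clean extracts or inhibitor-tolerant mixes may gain less, so her own comparison in step 3 should decide.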